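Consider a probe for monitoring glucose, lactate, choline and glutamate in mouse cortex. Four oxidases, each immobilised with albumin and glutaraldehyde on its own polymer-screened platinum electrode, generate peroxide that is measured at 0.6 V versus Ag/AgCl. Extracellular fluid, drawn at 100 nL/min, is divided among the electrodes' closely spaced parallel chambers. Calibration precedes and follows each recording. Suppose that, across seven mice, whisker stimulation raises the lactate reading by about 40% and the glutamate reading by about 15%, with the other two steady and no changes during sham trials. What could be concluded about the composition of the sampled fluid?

The obvious reading is that whisker stimulation raises lactate and glutamate in the sampled fluid, while glucose and choline change too little to detect.

The main thing that could undo this is that all four electrodes measure the same product. Lactate is typically at least a hundred times more abundant than glutamate, so a little peroxide straying from the lactate electrode could pass for a glutamate rise. To do so, however, it would have to leave its own chamber and enter another against the flow, since the chambers are parallel and none receives another's outflow. Stray peroxide should also show on the choline channel, which likewise measures a scarce analyte, and that channel is steady. The same steadiness argues against a shared change in pH, flow or an oxidisable interferent. The sham trials and bracketing calibrations make drift an unlikely explanation.

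The straightforward reading therefore holds. Stimulation raises lactate by about 40% and glutamate by about 15% in the sampled fluid, with no detectable change in glucose or choline.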